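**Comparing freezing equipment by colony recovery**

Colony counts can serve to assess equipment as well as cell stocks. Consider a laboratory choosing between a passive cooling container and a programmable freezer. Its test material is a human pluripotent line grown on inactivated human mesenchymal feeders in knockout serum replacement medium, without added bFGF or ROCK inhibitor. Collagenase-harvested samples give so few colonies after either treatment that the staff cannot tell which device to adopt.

Most people would first keep the clumps larger and add bFGF after thawing. Both instincts come from other culture systems. On human mesenchymal feeders, bFGF depresses recovery in proportion to no fixed rule but increasingly with dose, and fully dissociated cells tend to produce more colonies than clumps. The likely reasons are that dissociation creates many more starting units and exposes them evenly to cryoprotectant.

Prepare the test material with Accutase instead, using 1 ml per well of a six-well plate at 37°C until colonies separate easily. Dilute, strain and centrifuge, then freeze one well's worth per vial in the usual DMSO medium. Plate thawed cells on fresh mesenchymal feeders and leave bFGF out for the whole recovery. Score undifferentiated, alkaline phosphatase-positive colonies in triplicate near day 12. For each device, yield equals the mean score divided by the share of a harvested well plated.

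The single-cell advantage rests on modest evidence that does not separate enzyme from aggregate size, so include matched clump vials initially. Verify markers and karyotype in any cells kept. Neither recommendation should be assumed for mouse feeders or feeder-free culture.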